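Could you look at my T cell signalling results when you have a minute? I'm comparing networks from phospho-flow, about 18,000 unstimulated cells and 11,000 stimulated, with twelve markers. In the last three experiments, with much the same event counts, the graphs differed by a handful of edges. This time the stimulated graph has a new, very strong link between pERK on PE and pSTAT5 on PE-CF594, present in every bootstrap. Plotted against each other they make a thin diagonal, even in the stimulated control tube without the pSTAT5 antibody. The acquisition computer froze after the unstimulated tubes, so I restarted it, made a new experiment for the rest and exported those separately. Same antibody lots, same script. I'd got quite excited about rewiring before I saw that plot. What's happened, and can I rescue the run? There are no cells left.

Almost certainly the new experiment lost your compensation settings, so PE is spilling into the PE-CF594 channel. A diagonal without the pSTAT5 antibody can't be pSTAT5 biology, and bootstrapping simply reproduces the artefact. The run is very likely rescuable, because most digital cytometers save uncompensated values with the matrix stored separately.

Compare the FCS headers from before and after the restart, looking at the spillover matrix ($SPILLOVER or SPILL) and detector voltages ($PnV).

- If the voltages match but the matrix is missing, identity or different, apply the unstimulated matrix to the raw stimulated data, before transformation. Check that your script isn't still using each file's embedded matrix.
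- If the voltages changed too, the old matrix won't fit. Run single-stained beads with the same antibody lots at the stimulated settings as soon as possible, and calculate a new one. Intensities won't be directly comparable between conditions without rescaling, so also run calibration beads at both settings.

After correction, the control without pSTAT5 should have a flat PE-CF594 median across the pERK range, although some widening is normal. Inspect the other marker pairs, then regate and rerun the whole network, since any edge could be affected.

If the control won't flatten, leave this run out and rely on the previous three. After any future crash, duplicate the original experiment to keep its settings.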